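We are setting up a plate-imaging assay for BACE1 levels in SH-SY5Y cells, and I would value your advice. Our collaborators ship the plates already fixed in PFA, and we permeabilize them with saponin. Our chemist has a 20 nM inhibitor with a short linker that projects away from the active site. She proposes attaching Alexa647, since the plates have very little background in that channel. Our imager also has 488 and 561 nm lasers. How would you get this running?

Ask your chemist to make the Alexa488 conjugate first, because binding must take priority over background. The fluorophore will be roughly half of your probe, and an outward-pointing linker does not make it inert. Sulfonated rhodamines can give BACE1 probes on the order of a hundred times more potent than the cyanine Alexa647 does. The weaker probe may label live overexpressing cells and still fail on plates like yours. How widely this holds is uncertain, so check it as follows.

1. Determine IC50 values for the conjugate and free inhibitor side by side. Add probe-only wells to reveal interference with a fluorescent readout.
2. Confirm binding separately, for example by adding BACE1 and looking for a slowly diffusing component in fluorescence correlation spectroscopy.
3. On a shipped plate, apply 100 to 300 nM probe for 15 minutes at room temperature, then adjust for contrast. Buffer at pH 7.4 is fine.
4. Require loss of signal in knockout cells and in wells preincubated with about 2 µM unlabeled inhibitor.
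5. Stain unfixed cells too. If only they work, ask your collaborators to label before fixation.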